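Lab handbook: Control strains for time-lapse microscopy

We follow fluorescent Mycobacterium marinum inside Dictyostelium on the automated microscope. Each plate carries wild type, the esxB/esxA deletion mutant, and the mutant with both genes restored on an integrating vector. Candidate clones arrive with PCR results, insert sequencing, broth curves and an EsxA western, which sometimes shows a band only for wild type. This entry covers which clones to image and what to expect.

Rejecting clones for a blank EsxA lane can throw away controls that grow about as well as wild type in amoebae.

1. Keep every clone with correct integration, an unmutated insert, the native locus still deleted and normal broth growth. Intracellular growth appears to need very little EsxA, and a wild-type band proves only that wild-type amounts are visible.
2. Name two or three clones beforehand and report them all, so that outcomes cannot steer your choice. Provisionally expect near-wild-type growth, with or without a band.
3. Image them beside both reference strains for about 72 hours at 25°C, from similar starting loads. Run at least three independent infections to estimate uncertainty.
4. Divide bacterial fluorescence at a preselected time by its initial value to correct for loading. From these fold changes, calculate (complement − mutant)/(wild type − mutant). Accept clones reproducibly above zero and approaching one.
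5. Record expression separately, because restored growth does not establish normal secretion.

The evidence for rescue without a band is thin, so confirm each clone by infection.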